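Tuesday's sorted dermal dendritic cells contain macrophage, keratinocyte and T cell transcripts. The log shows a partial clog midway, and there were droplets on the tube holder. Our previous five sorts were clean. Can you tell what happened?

Most likely the partial clog disturbed the stream and let unwanted cells into your tube. A shifted breakoff makes the drop delay wrong, and the droplets on the holder suggest spraying. Three unrelated lineages appearing after five clean sorts fits that well, although transcripts alone can't prove it.

Ask the operator for the files and plot scatter and fluorescence against time, checking whether the drop delay was reset after the clog. If any sorted cells remain, rerun them. Contaminants in roughly their starting proportions point to the stream. If purity is good, consider ambient RNA from a damaged digest, especially if viability was low, or doublets from a clumpy sample. Those call for gentler digestion with extra washes, or tighter singlet and dump gates, respectively.

If this is bulk RNA, I'd exclude the sample and replace it. Single-cell data may be salvageable by removing contaminating cells and doublets and correcting for ambient RNA.

Next time, include DNase in the digest, filter through 35 to 40 µm mesh just before sorting, and use a 100 µm nozzle at a modest event rate. After any clog, remove the collection tube, clean the plates and holder, recheck the drop delay and continue into a fresh tube. That way you keep everything collected before the problem.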